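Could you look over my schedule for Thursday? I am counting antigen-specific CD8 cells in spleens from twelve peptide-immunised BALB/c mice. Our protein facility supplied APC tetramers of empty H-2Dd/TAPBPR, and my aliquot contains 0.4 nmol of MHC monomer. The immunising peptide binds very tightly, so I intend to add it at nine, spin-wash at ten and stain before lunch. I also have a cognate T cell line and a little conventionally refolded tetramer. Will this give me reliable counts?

The gap between nine and ten is what needs changing. One hour is too short for peptide to clear TAPBPR from H-2Dd, even when it is a tight binder. The chaperone holds the groove open, weakening peptide binding about a hundredfold, and loading proceeds slowly. Whatever is still attached at ten will stay above the filter with your tetramers, however often you spin. You would need around two and a half times more reagent to reach half-maximal staining, and dim cells could fall outside your gate.

Start on Tuesday so that you can check the reagent before taking any spleens.

1. On Tuesday afternoon, add 4 nmol of peptide to your aliquot, giving a tenfold molar excess over monomer. Leave it at 4 °C overnight. Keep some additional tetramer without peptide as a control. Don't count on heat or extra peptide to buy back the time.
2. On Wednesday, block spare streptavidin sites with a tenfold molar excess of biotin for an hour at room temperature.
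3. Pass about 1,000 volumes of PBS through each sample on a separate 100 kDa spin filter.
4. Compare the retained samples by SDS-PAGE. Both will contain heavy chain, β2-microglobulin, streptavidin and APC. Only the control should show TAPBPR, at about 45–50 kDa. If your loaded sample shows it too, load for longer, confirm that the peptide binds, then wash and check again.
5. Titrate the cleared reagent on your T cell line alongside the refolded tetramer and one carrying an irrelevant peptide. A single saturating dose can conceal poor loading.
6. Refrigerate the finished tetramer at 4 °C for no more than three weeks.

Your EC50 may still be double or triple the refolded reagent's, although 1 µg/mL should stain well. The cost of short loading is known for only one peptide, so let your own titration set Thursday's dose.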